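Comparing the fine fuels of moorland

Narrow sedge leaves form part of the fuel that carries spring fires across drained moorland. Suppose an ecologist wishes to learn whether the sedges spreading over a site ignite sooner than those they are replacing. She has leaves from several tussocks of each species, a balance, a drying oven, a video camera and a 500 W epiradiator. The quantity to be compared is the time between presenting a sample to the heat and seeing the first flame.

Lift the sample about 1 cm off the disc on a 2-mm wire mesh. A thin leaf has little mass to warm, and in direct contact it can reach ignition during placement. Different species then share a delay of nearly zero, however many samples are burned. The gap slows heating enough for differences to appear.

Begin with a thermocouple temperature of 370–400 °C at the vacant mesh, an upward airflow of 0.1 m/s, and 0.2 g of leaf in 2-cm sections. Grasses take a few seconds to ignite under such conditions. The evidence is sparse and may not transfer exactly to sedges, so preliminary runs are necessary. Increase the height if the thinnest, driest material lights at once, and decrease it if the thickest, wettest only smoulders. Thereafter the height stays constant, and delays are read from video frames.

Testing both fresh and oven-dried leaves separates the contribution of water. Stout or very moist leaves may be measurable on the disc itself, but values are comparable only when position, temperature and ignition source agree.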